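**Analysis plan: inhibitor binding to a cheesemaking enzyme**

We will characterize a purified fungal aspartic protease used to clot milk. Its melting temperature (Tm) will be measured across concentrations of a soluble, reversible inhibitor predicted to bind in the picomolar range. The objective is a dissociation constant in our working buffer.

Before fitting anything, we will titrate to 20 equivalents beside a weaker reversible inhibitor, at constant solvent, to see whether Tm keeps climbing past 1:1. It fails to do so for some sulfonamides with purified carbonic anhydrase IX at pH 7, making whole-curve fits understate affinity. Neither that behavior nor its remedy is established for this protease.

A curve matching the model will receive the ordinary fit, and two flattened curves will prompt an assay review. Should only our inhibitor stop at 1:1, we will provisionally fix the ligand-depletion model at the inhibitor-free and equimolar points, excluding the plateau.

We will then shift pH to weaken binding, keeping the protease folded, until a whole titration fits with its own inhibitor-free Tm. Each Kd will be multiplied by the fractions of protease and inhibitor in their binding protonation states, using this pair's pKa values.

We will accept intrinsic values agreeing within approximately twofold. If they differ, cannot be calculated, or the plateau remains, we will measure affinity by tight-binding inhibition kinetics.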